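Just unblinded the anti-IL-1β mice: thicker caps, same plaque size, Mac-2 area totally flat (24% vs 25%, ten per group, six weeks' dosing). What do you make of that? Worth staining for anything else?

That looks like plaque remodelling towards a more stable structure, which can happen without any change in size. I'd be cautious about concluding that macrophages are unchanged, though. Mac-2 (galectin-3) labels only a subset of them, and that share can rise with statins or cholesterol withdrawal. If IL-1β blockade does the same, which is uncertain, a flat area could hide fewer macrophages with more of them staining. It could also alter their activity without altering their numbers, and Mac-2 appears on modulated smooth muscle cells too. For now, call it "Mac-2-positive area".

Yes, I'd stain more, in this order:

1. Co-stain CD68 and Mac-2, with PU.1 on adjacent sections. Use CD68 for total macrophage content, and report separately the fraction of CD68-positive cells carrying Mac-2 in each mouse. PU.1 gives you countable myeloid nuclei, regardless of cell size. If CD68 and PU.1 are flat too, you can be fairly comfortable that abundance hasn't changed much.
2. Do picrosirius red and smooth muscle actin to see what the thicker caps are made of. More collagen and more actin-positive cells would support stabilisation.
3. Look for reduced IL-1 signalling with endothelial VCAM-1 or ICAM-1, plus Ly6G for neutrophils. If you saved plasma, IL-6 or serum amyloid A would help show that the antibody hit its target. Staining IL-1β itself won't tell you whether it was neutralised.
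4. If collagen is up, try MMP-9 or MMP-13, since reduced breakdown is a plausible mechanism. Staining doesn't measure activity, so use in situ zymography if you have unfixed frozen tissue.

Before cutting anything, go back to your existing images. Measure necrotic core, score Mac-2 separately in the cap and shoulders, and look for nucleated foam cells that it missed, especially in controls. A smaller core can make a cap look thicker, and whole-plaque averages can hide local changes. Have someone recode the slides first, now that you're unblinded, and label these extra analyses as exploratory.

The cap result deserves checking at several matched levels, because IL-1β also helps maintain the caps of advanced Apoe lesions, where blocking it can leave fewer smooth muscle cells and more macrophages. Reviewers will ask about your lesion stage and dosing.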